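Until enough time has passed, slow and incapable look alike. A TANGO2-family protein mixed with oxidised heme can need hours to develop the absorbance peak that shows binding, so a prompt scan labels it a nonbinder. A reducing agent hastens the peak, possibly by reducing the heme.

Likewise, resistant E. coli mutants usually dot the clear zone around an antibiotic within two days. Under sulfonamides they grow so slowly that plates need about a week. Both tests mislead when given a deadline suited to brisker cases.

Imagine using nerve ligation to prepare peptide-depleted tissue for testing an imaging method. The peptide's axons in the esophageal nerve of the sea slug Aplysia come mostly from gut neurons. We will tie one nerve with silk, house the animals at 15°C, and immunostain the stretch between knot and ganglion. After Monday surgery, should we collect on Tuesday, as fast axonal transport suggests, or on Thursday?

Tuesday assumes that the quickest process sets the pace, and any slower change would then register as absent. Like the still-empty antibiotic zone, a still-bright nerve would suggest that the approach cannot work.

Choose Thursday, a full 72 hours after tying. For the one peptide with evidence behind it, staining is unaltered at a day, erratic at two, and faded on the ganglion side at three, probably because disconnected axons degenerate. Confirm the loss against the untied nerve, allowing for some residual stain. Don't require a pileup on the gut side as proof of success, since none may appear.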